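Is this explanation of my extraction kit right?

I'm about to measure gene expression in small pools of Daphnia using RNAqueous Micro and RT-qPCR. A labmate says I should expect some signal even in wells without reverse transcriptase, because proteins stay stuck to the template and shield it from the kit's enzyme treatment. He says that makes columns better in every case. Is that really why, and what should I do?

Protein shielding is only a possibility. Genomic DNA does survive that kit's DNase in small zebrafish embryo preparations, and some outlasts a second digest, while the RNeasy Plus Micro gDNA Eliminator leaves hardly any. The cause is unknown, so no general rule about columns follows. For Daphnia, take it as a reason to test.

Put 2 ng of RNA, without reverse transcription, into two qPCR assays: an ordinary gene and a multicopy Daphnia repeat. At similar efficiency, the repeat catches traces that the gene misses. Include water, plus Daphnia genomic DNA, which both assays must amplify.

Proceed if neither exceeds water. With only a faint repeat signal, more digestion is optional. If the gene amplifies or the repeat is strong, try Heat&Run first, after the kit's DNase. Mix 20 µL RNA with 1 µL HL-dsDNase and 2 µL 10× buffer, then hold at 37 °C for 10 minutes and 58 °C for 5. Retest without cleanup. If the signal persists, try RNeasy Plus Micro and run the same two assays.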